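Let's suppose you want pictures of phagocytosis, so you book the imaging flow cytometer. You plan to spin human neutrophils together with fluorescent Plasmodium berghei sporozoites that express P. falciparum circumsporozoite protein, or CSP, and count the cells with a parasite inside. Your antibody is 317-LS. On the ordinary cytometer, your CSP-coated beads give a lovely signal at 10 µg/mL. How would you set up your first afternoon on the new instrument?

Start at 5 ng/mL, two thousand times below that bead dose. I know that sounds hopeless, because bead uptake has mostly disappeared once you go under 100 ng/mL. But neutrophils take up these live parasites robustly at 5 ng/mL, and changing the detector doesn't change what happens in the well. Also, 317-LS kills sporozoites directly at 500 ng/mL, so at your bead dose you could be photographing the clearance of dead ones.

Take 10,000 sporozoites and spin them with antibody for 7 minutes at 2,500 g. Shake them for 25 minutes at 37°C. Don't wash. Add 10,000 neutrophils, spin for 5 minutes at 2,500 g, and give them another 25 minutes before imaging. Alongside, run the matched N297G antibody. It coats the parasite just as well but is Fc-silent, so uptake clearly above that control tells you the assay works.

Before spending parasites on a whole curve, put beads and sporozoites through those same steps at 0, 5, 100 and 1,000 ng/mL. Use one donor, equal volumes and equal target counts, keep the control, and check viability at the higher doses.

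Now, why should parasites need so much less antibody? We don't know yet. Their dense native CSP might capture antibody and cluster Fc receptors better than protein coupled to a bead. Or it could be handling, such as washing only the beads and spinning only the parasites onto the cells. If both targets respond at 5 ng/mL when treated alike, suspect handling, and hold it fixed from then on.

Either way, let the parasites set your range. If they respond only at higher doses, move up. If they respond at 5 ng/mL, the midpoint could still be above or below, so image a series from 125 down to 0.04 ng/mL, keep 1 µg/mL as your bead-active point, and adjust from there.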